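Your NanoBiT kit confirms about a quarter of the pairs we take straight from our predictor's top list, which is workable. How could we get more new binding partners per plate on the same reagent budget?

I'd rerank the list before plating, then shrink the assay volume.

- Remove published pairs, near-duplicates and any self-pairs, which use wells without adding new partners. Some predictors favour self-pairs, and homodimers are common and can confirm well, so recalculate your hit rate without them.
- Rescore the remainder using AlphaFold-Multimer interface confidence and compatible localisation. Check on your past results that this enriches for hits between different proteins, and update the ranking after each plate.
- Move to white 384-well plates at about a quarter of the volume, keeping the recommended substrate concentration and confirming that controls still separate.
- Screen two tag configurations in single wells, placing tags away from predicted interfaces. Save replicates and the other configurations for hits and borderline pairs.

Keep positive and negative controls on every plate, and confirm hits against an unrelated partner. Pooling saves little if your hit rate stays near a quarter, since about two thirds of four-pair pools would need retesting.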